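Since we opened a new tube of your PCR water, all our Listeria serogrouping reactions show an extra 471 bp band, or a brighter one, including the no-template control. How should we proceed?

Please set that tube aside and hold all results obtained since opening it. The 471 bp band matches ORF2819, which IIb and IVb strains already have, explaining the brighter band in some reactions. Its appearance alone in the blank suggests amplicon contamination, since Listeria genomic DNA should also give the 370 bp prs band. The water is the first suspect, though the timing can't show whether it was contaminated before or after opening.

1. In a clean area, set up triplicate blanks with the suspect tube, an unopened tube of the same lot and water from another lot or supplier, keeping everything else identical.
2. If only the opened tube is positive, replace it and anything diluted with it, including primers and DNA preparations.
3. If the unopened tube is also positive but the other water is clean, quarantine the lot and send us the lot number and gel image, keeping a sealed tube for investigation.
4. If all are positive, replace the primer pool and master mix, then retest.

Meanwhile, clean benches and pipette exteriors with fresh 10% bleach followed by water, as ethanol won't destroy DNA. Use filter tips and single-use water aliquots, and keep gel equipment away from setup.

Once the blanks are clean, repeat the affected runs, since this band can make a prs-only isolate look like IIb.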